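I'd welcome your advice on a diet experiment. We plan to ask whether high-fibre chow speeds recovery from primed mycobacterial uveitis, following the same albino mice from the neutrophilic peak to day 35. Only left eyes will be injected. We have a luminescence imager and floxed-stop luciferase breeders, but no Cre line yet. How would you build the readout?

You'll be tracking a fading source amid tissue that can also emit. Whenever background is high and changeable, a signal disappears into it before the underlying process ends, so you need ample separation at the outset.

The neutrophil driver S100A8-Cre doesn't reliably provide that even in acute disease, probably because light from skin swamps the eye. Both diet groups could seem recovered while still inflamed.

I'd use LysM-Cre for its contrast in live mice. Evidence is sparse, but expect the gap between eyes to peak near day 2 and close by day 35. Use one aliquoted luciferin batch throughout, and at every visit calculate left-eye minus right-eye flux over head fur flux. First confirm in a few animals that this exceeds baseline and sham readings and falls with cytometry counts, then report it as a relative measure of myeloid inflammation.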